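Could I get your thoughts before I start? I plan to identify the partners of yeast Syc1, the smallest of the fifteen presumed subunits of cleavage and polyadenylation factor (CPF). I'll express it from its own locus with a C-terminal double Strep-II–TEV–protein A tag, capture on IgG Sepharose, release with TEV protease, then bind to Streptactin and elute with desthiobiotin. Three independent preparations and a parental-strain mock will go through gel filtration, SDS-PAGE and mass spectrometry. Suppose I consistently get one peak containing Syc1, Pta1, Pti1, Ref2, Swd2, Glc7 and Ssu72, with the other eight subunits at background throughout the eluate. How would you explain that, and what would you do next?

What stands out is that Ysh1 is missing. Syc1 resembles Ysh1's C-terminal domain, which binds Pta1, so the two could be alternative occupants of one site. Could the tag or washes instead have broken CPF? Gradual breakage should leave some intact complex or trailing subunits, and you'd have the same seven in one peak three times, with nothing else. I'd read that as a distinct complex, APT, which shares six subunits with CPF, with Syc1 specific to APT.

Next I'd purify tagged Ysh1 and Ref2, leaving Syc1 untagged. Ysh1 should bring down CPF without Syc1, while Ref2 should yield both complexes, separable by chromatography.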